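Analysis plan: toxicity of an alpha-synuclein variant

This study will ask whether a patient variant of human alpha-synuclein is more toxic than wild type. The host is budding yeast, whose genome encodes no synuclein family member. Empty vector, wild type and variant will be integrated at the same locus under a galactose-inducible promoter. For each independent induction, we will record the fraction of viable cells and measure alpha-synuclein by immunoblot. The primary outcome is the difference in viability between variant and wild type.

We will compare the constructs directly. Such a comparison can mislead when the host expresses a redundant paralog, because added wild type may then become toxic and conceal the variant's extra harm. That would call for testing each construct with and without paralog knockdown. Yeast has no synuclein relative to deplete, so no such arm is needed. After confirming matched expression, we will divide viability by that of empty vector from the same induction and report the paired difference between variant and wild type with its 95% confidence interval.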